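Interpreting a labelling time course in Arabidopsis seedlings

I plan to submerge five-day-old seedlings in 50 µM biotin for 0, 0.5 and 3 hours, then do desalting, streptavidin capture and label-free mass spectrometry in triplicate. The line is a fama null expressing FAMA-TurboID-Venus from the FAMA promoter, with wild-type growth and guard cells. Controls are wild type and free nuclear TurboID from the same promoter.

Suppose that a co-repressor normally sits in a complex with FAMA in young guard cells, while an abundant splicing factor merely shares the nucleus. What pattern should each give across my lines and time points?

The ligase and Venus add roughly 60 kDa to FAMA, so I would first ask whether the fusion still keeps its normal company. To mislead you broadly, it would have to lose major partners, yet it restores growth and guard cells in a null that otherwise cannot make mature stomata. A subtly altered contact remains possible, but substantial disruption is unlikely.

Longer labelling also lets the fusion tag passing nuclear proteins, and unequal ligase abundance can shift the ratios between lines. Your free nuclear TurboID samples that background in essentially the same cells. The shared promoter does not guarantee equal protein levels, but a mismatch would shift bystanders together, so a true partner should still stand out from them.

Expect the co-repressor to stay at background in wild type and rise in the FAMA fusion line, probably detectably by 0.5 hours and more strongly by 3 hours. It should be enriched over both wild type and free TurboID, although the free enzyme may label it weakly. Some signal at time zero would be normal, because TurboID uses endogenous biotin, and a scarce partner may only become measurable at 3 hours. The splicing factor should rise with time in both TurboID lines, exceeding wild type but showing similar or greater labelling with the free enzyme. Enrichment over free TurboID at the same time point is therefore what distinguishes the two, and it indicates proximity to FAMA without proving direct binding.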